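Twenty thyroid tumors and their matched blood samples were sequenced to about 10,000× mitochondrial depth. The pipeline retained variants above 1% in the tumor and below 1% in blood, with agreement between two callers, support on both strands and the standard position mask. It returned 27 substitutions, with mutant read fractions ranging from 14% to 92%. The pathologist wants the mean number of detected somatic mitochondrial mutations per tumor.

Mutant reads arise either from mutant molecules or from normal molecules read wrongly. With true heteroplasmy h and a small site-specific error rate e, the expected read fraction is

f ≈ h + (1 − h)e.

At depth N, sampling scatter is √[f(1 − f)/N]. Raising N shrinks the scatter but leaves e untouched. Thus, where h = 0 and e is near 1%, a site can pass in the tumor and fall short in blood, with both callers and both strands agreeing. When calls accumulate at 1–5%, especially with excess T>G, one therefore counts only above 5% unless the lower calls share the spectrum of the higher ones.

Here, however, the smallest f is 14%. An error of a few percent cannot supply that signal, and no call occupies the doubtful range. Cutoffs of 1% and 5% select exactly the same variants, so there are no low bins to examine.

The ordinary calculation stands. Divide the calls by the tumors and report 27/20 = 1.35 detected mutations per tumor.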